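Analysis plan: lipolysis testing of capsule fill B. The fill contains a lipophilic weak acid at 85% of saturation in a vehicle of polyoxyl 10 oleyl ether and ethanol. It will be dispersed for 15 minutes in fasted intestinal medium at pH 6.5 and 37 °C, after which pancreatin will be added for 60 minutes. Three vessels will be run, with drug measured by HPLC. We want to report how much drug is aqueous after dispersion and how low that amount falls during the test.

The usual approach is to sample after dispersion and at the endpoint, and to treat the endpoint as the low value. Its flaw is that it misses any fall followed by a recovery. This can happen with medium-chain glyceride formulations loaded near saturation. In the first minutes of digestion, drug can enter a dense oil and some precipitate, then partly return to the aqueous phase. Such formulations need a sample about 5 minutes after enzyme addition.

Fill B, however, contains no glycerides. Its surfactant is an ether, which lipase does not hydrolyse, so the vehicle cannot release the digestion products associated with that temporary dip. Any precipitation caused by dilution of the ethanol should progress or level off with time. We will therefore use the usual schedule.

1. Withdraw a sample at the end of dispersion, just before adding pancreatin.
2. Withdraw a second sample 60 minutes after adding pancreatin, and add lipase inhibitor as in the standard procedure. Record all enzyme and titrant volumes.
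3. Reserve a well-mixed, uncentrifuged portion of each sample for total drug.
4. Centrifuge the remainder at 9,800 g and 37 °C for 15 minutes. Remove the supernatant without disturbing any pellet, and dilute it promptly for HPLC.
5. Calculate percent aqueous as 100 × supernatant concentration / total concentration. Correct for added volumes when comparing concentrations between the two times.
6. Report the mean and standard deviation of the three vessels at each time. Take the 60-minute result as the low value, or report that the concentration was maintained if the two results agree within assay variation.

The report will describe these values as aqueous drug, which includes drug held in micelles. It will not present them as free concentrations or as predictions of membrane flux.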